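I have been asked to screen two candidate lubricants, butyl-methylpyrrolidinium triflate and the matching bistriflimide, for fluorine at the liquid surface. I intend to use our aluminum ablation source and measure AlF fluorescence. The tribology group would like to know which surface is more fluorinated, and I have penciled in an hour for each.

I can't assume equal hours will do. With ethyl- and octyl-methylimidazolium cations, triflate yields 10–15 times less AlF than bistriflimide despite comparable simulated exposure. Whether pyrrolidinium behaves likewise is unknown, so I'll alternate my two liquids at one fluence and compare their integrated signal ratio with simulation. If triflate is faint, I'll repeat the pair near 42 J/cm². Dimness alone won't tell me its surface lacks fluorine. I'll allocate hours from the measured responses and name the more fluorinated surface only once an independent probe agrees.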